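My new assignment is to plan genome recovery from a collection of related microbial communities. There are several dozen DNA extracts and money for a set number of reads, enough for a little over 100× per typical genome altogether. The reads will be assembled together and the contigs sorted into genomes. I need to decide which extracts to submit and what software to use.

These data arise as reads land randomly on contigs, so each added library thins the counts in the others. Near zero, the log-and-pseudocount approximation behind a binner like CONCOCT fails, which means submitting everything could worsen my bins. For that software, I'll start with 10–20 dissimilar extracts at around 6–12×, never merging their coverages. Otherwise I'll submit them all and use MetaGen, whose multinomial count model profits from more samples. Support for this is uneven, and newer tools may suffer less, so I'll score several simulated splits with my chosen binner first.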